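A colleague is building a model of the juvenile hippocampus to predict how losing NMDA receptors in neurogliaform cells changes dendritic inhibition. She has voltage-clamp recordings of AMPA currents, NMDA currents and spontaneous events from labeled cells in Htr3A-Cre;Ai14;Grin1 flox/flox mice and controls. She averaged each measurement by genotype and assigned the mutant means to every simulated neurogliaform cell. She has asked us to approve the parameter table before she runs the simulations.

Labeled cells from this cross are a mixture of functional states. Expect about a quarter to have no synaptic NMDA current, a quarter to have a low NMDA/AMPA ratio, and half to keep ratios above 1. Her means therefore describe a blend, and could understate the effect of receptor loss by about half. Every simulation would inherit that error. Using only third-week recordings will not help, because the mixture resembles that at one week. Nor can she assume the nearly complete loss that Nkx2.1-Cre gives with the same allele.

She should rebuild the table as follows.

1. Calculate each cell's ratio from recordings made with GABA receptors blocked. Divide the NMDA peak at +50 mV, taken under AMPA blockade, by the AMPA peak at −70 mV for the same stimulus. A subset should be confirmed with AP5.

2. Split mutant cells at the lower limit of controls of the same age and lineage, probably near 1. This is the change that matters most. Check raw NMDA amplitudes too, since AMPA currents can double after receptor loss and depress the ratio further.

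3. Plot every parameter against the ratio, and estimate it separately for affected cells and escapers.

4. If a group is too small, divide the number needed by its frequency. Each additional null cell will cost about four recordings, and each cell below the cutoff about two.

5. Compare escapers and unlabeled neurogliaform cells from mutant slices with wild type. If both match, alter only the affected cells in the model. If all groups shift, allow for a network effect.

To simulate complete loss, she should use the null cells' parameters. To simulate this mouse, she should use the mixture, including unlabeled cells. The fractions above rest on limited evidence, so her own ratio histogram should set the proportions among labeled cells.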